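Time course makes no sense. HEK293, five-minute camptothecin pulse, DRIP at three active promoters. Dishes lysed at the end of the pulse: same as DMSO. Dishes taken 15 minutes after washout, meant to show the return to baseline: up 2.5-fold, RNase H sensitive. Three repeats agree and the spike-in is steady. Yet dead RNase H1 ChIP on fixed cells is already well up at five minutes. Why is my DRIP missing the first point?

Your early hybrids are probably lost during extraction. SDS lysis turns trapped Top1 into permanent nicks, which likely let nearby hybrids unwind, whereas fixation preserves them. The spike-in can't reveal this loss. After washout, Top1 reseals the DNA and hybrids survive, so your 2.5-fold probably reflects induction during the pulse.

1. For DRIP, rinse all dishes, including DMSO, with PBS and allow 15 minutes in warm drug-free medium before lysis. Look for the return to baseline later, say at 30, 60 and 120 minutes.
2. To check the interval, lyse at 0, 1, 2, 5 and 15 minutes after washout, with parallel ChIP and K+/SDS precipitation of trapped Top1. DRIP should rise as the complexes disappear.
3. Include 20 minutes of continuous drug. Low DRIP with high ChIP implicates trapped Top1 over elapsed time.
4. If DRIP lags well behind resealing, early hybrids may be too short for DRIP or stabilized by dead RNase H1. Run DRIP in the expressing cells to test the latter.

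Keep extraction at 37°C and fragment by restriction digestion. Use ChIP where exact timing matters, since hybrids can change during recovery.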